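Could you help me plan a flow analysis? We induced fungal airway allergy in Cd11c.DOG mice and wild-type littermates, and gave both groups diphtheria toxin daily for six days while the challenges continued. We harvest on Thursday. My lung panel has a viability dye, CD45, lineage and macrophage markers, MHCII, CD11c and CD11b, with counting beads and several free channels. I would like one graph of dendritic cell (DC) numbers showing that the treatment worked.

Use those free channels, because the graph needs to show separate subsets. With repeated CD11c-directed depletion in inflamed lung, CD64+ inflammatory DCs can rise above control levels and completely hide the loss of conventional DCs. Expect little or no fall in total MHCII+CD11c+ or CD11b+ DCs, even if the toxin works.

1. Add XCR1, Mgl2 (CD301b), CD64 and CD26, and make sure you can identify plasmacytoid DCs. Remove macrophages with a marker combination, such as MerTK with CD64 and Siglec-F. Dropping all CD64+ events would also remove the expanding DCs.

2. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then find the Mgl2+ cDC2s. Draw boundaries on inflamed controls, since some inflammatory DCs stain weakly for Mgl2.

3. Graph each subset's absolute count and proportion next to the totals. Calculate depletion as 1 − (mean transgenic count / mean control count), using your challenged, toxin-treated littermates. Base your verdict on cDC1s and Mgl2+ cDC2s.

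4. Add up the count changes in all non-overlapping subsets, including unclassified cells. They must equal the change in the parent gate. Conventional losses offset by inflammatory gains show that the total is masking depletion.

5. Confirm that plasmacytoid DCs and alveolar macrophages fell along with cDC1s. If these persist, suspect a real failure. Interstitial macrophages may stay unchanged.

If the checks pass, describe the mice as having altered DC composition and fewer alveolar macrophages. Measure any type 17 response through T cell IL-17, because toxin alone causes neutrophilia in this strain. Collect draining nodes too, as lung subsets can shrink simply because inflammation eases. Assigning a function to one subset will take a narrower tool, such as Mgl2-DTR mice.

The evidence for this offset is limited to one strain, lung model and time point, so let step 4 tell you how large it is in your animals.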